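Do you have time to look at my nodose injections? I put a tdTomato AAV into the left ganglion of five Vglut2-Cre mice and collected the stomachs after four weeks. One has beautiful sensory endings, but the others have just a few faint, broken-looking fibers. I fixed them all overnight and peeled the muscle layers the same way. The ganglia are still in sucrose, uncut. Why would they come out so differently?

My best bet is that the injections varied, with one filling the ganglion and four mostly leaking or missing. The nodose is tiny, and weakly labeled axons often look broken because only their varicosities show.

Cut all five ganglia at about 20 µm and compare native tdTomato at identical settings:

- Few labeled neurons in a healthy ganglion means poor delivery. Use a beveled pipette with a 20 to 30 µm tip, add 0.05% Fast Green, and inject 100 to 200 nl slowly under the sheath. Check that the dye stays inside, and wait a few minutes before withdrawing. Also check whether the good mouse got a fresher aliquot.
- Neuron loss or scarring suggests injury, and the fragments could be degenerating axons. Use less pressure, fewer punctures and minimal traction on the vagus.
- Plenty of bright neurons points to the stomach preparation or incomplete filling. Confirm that you imaged the ventral wall, which the left nodose mainly supplies, and that the myenteric plexus survived peeling. If both check out, allow six weeks next time.

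Before giving up on the four faint stomachs, stain them with anti-RFP for two to three days at 4°C, using the good one as a control. Amplification often joins those fragments into complete endings.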